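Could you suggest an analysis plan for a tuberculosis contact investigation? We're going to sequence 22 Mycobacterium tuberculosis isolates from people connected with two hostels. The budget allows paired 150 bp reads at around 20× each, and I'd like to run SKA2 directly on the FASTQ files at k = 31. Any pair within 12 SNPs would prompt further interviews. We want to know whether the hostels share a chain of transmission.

Plan to lower `--min-count` from 5 to about 3. At your depth, the default error filter also throws away real split k-mers, so a pair well beyond 12 SNPs could appear linked. Going by simulated reads, expect to miss roughly two thirds of SNPs at 5 and to find about nine in ten at 3, with false calls rare. The amounts may differ in real reads, so settle the value from yours.

1. Run `ska cov` at k = 31 on your thinnest samples. Choose a lower count from the fitted cutoff or the dip between the error and coverage peaks, even if the coverage peak sits above 5.

2. Build a handful of isolates at that count and at 5. Compare distances, missing sites and `ska nk` totals.

3. Investigate totals above about 4.4 million, the genome size, for errors or contamination. If they stay well below it, sequence deeper or cross-check by mapping.

4. If missing sites drop and totals near 4.4 million, run `ska build` on all 22 at the lower count, and choose whom to interview from those distances.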